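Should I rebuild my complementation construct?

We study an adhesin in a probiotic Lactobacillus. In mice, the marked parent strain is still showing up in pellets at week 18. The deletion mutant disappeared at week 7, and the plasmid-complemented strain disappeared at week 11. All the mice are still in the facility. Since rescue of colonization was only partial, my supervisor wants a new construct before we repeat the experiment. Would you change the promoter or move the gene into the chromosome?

Find out first whether the construct needs fixing. So far you have partial rescue of shedding. A complemented strain can vanish from pellets while matching its parent inside the gut, and your mutant may still be there too.

Keep all mice to one endpoint and take a last pellet. At necropsy, collect proximal small intestinal, ileal, cecal and colonic contents separately with clean instruments. Weigh, homogenize, dilute and plate them on your fecal selective medium. CFU/g equals colonies × dilution factor × suspension volume ÷ (plated volume × sample mass), and substituting one colony gives each detection limit.

Verify colonies from pellet-negative mice. Check plasmid loss using a chromosomal marker, since plasmid selection misses cells that have lost it.

Then judge rescue separately for shedding duration, internal load and regional distribution. If the complement restores loads in segments where the mutant is deficient, your construct may be adequate, although a nonsignificant test alone cannot show equivalence. If it falls short internally too, rebuilding is reasonable. Evidence for hidden carriage is narrow and enterobacterial, so let your own plates decide.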